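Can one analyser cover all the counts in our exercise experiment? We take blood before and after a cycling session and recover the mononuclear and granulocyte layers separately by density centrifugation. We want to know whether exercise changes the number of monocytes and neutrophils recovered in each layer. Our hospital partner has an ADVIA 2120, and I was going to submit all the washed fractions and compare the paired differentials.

The usual approach is to accept the automated differential for each fraction, but this instrument sorts cells by peroxidase staining, which separation itself alters. Neutrophils discharge myeloperoxidase during processing, and some end up in the monocyte region. Even a nearly pure granulocyte layer can appear to contain extra monocytes. Pairing will not reliably cancel the error, because release may differ between samples.

Stain a portion of each layer with lineage markers and measure its composition by flow cytometry. A stained cytospin also works, though less precisely for scarce cells. Use the ADVIA's unaffected nuclear, or baso, channel for total concentration. Then calculate recovered cells as concentration × suspension volume × lineage fraction, and compare these values within each participant.

Whole-blood percentages cannot stand in for layers that you have deliberately separated, and the baso channel cannot distinguish monocytes from lymphocytes.

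The supporting evidence comes from one laboratory, although your model shares the ADVIA 120's principle. Check it by comparing your first granulocyte fractions with their flow results.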